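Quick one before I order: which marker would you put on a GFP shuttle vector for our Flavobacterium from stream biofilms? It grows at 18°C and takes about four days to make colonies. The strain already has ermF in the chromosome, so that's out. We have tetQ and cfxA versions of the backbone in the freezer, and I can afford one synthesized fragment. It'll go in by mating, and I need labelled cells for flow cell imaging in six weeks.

I'd use gentamicin if your isolate is sensitive, with tetQ as the fallback. In F. psychrophilum at 18°C, tetracycline can let plasmid-free recipients form colonies within a week, mimicking a successful mating, and yours may do likewise. Environmental flavobacteria often have their own β-lactamases, which can undermine cefoxitin selection.

Order one fragment carrying aac(6′)-aph(2″), to replace just the tetQ coding sequence, followed by a codon-adapted, bright GFP with a Bacteroidetes promoter and ribosome binding region, such as those of F. johnsoniae ompA. Standard E. coli expression signals work poorly in this group. Flank the GFP cassette with restriction sites so it can also go into either existing backbone.

1. While you wait for synthesis, plate a mating-sized dose of recipient on 0, 2.5, 5, 10 and 20 µg/mL gentamicin, since many flavobacteria are naturally resistant. Keep the plates dark for ten days at 18°C and use the lowest concentration that stays clean.
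2. Test tetracycline likewise, and cefoxitin at 25 to 100 µg/mL. If gentamicin fails, use whichever stays clean.
3. Mate in the empty backbone now, for 24 to 48 hours at 18 to 20°C, because transfer and replication in a wild isolate are your biggest risks. Select the donor with the backbone's E. coli marker, as tetQ won't serve there. Include a plasmid-free donor mating, and confirm the plasmid in restreaked colonies.
4. Allow two weeks for synthesis and cloning and two for mating and purification, leaving two spare.

If the pilot gives nothing, try another replicon or a Bacteroidetes transposon such as HimarEm with its marker swapped for yours. Before imaging, check that fluorescence persists without selection, so you can leave antibiotic out of the flow cell.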